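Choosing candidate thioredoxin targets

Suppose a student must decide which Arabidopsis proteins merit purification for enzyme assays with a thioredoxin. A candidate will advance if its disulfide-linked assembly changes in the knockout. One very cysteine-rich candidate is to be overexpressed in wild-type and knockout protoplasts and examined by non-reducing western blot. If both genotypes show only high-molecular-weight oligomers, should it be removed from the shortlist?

Removing it would treat two readings at the top of the scale as evidence of equal assembly, and might discard a useful candidate. Proteins rich in cysteine can appear completely oligomeric in two genotypes that prove different once some disulfides are broken.

To test for this, prepare reductant-free lysates with matched expression and protein concentration. Lyse half of each sample with N-ethylmaleimide to block free thiols, remove the excess, and blot both halves at 0 and 4% final β-mercaptoethanol. Hold time, temperature and loading constant, and transfer the wells too. Retain the blocker if it increases monomer, and compare blocked, non-reduced lanes directly if they contain mixtures.

Otherwise, find one dose that leaves both monomer and oligomer, moving down from 4% if only monomer remains and up if only oligomer does. Material that never shifts suggests aggregation. Calculate oligomer/(monomer + dimer + oligomer), which expresses how much oligomer withstands the treatment. Advance the candidate to enzyme assays if this value differs consistently between genotypes across independent preparations.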